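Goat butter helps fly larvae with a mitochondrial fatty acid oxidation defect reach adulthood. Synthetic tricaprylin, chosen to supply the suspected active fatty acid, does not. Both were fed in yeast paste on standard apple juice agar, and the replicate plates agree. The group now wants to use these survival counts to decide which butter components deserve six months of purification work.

Retest tricaprylin with and without nipagin, the usual agar preservative, before dropping it. The reason follows from what determines survival.

Let S be unsupplemented survival without nipagin, B the supplement's net benefit, and N the cost of nipagin alone. Nipagin can harm mitochondria, so pairing it with a mildly toxic preparation may impose a further cost, M.

| Medium | Unsupplemented | Supplemented | Benefit |
|---|---|---|---|
| Without nipagin | S | S + B | B |
| With nipagin | S − N | S − N + B − M | B − M |

Subtracting the control removes N but leaves M, which can cancel B entirely. Butter may escape that cost, so its success settles nothing.

Measure all four cells, plus butter on both media, in mutants and healthy larvae. Keep dosing unchanged, start with five fresh plates of 25 first instars per condition, and record microbial growth. Subtract the lower row's benefit from the upper row's to estimate M, using plate variation for uncertainty.

Such masking is known from only one mutant, so let this test decide. If B is clearly positive, keep tricaprylin and compare it with butter before purifying anything else.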